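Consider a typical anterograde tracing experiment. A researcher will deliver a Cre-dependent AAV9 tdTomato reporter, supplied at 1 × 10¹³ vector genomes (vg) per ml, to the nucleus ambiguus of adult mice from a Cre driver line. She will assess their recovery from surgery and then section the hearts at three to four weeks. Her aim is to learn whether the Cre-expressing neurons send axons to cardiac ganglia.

Question 1. If every mouse looks normal on day five, can she conclude that the dose is tolerated?

Answer: She cannot. Working experience with AAV in the ventrolateral medulla shows that sudden, unexplained toxicity can appear two to three weeks after injection. Her mice must pass through that period to reach collection. She needs daily records of weight, breathing and activity up to the last day, together with humane endpoints.

Question 2. What should she inject, and how?

Answer: Although the long route to the heart makes concentrated stock appealing, she should begin with a tenfold dilution in a few Cre-positive mice. AAV9-CAG-FLEX-tdTomato at a nominal 1 × 10¹² vg/ml still labels axons in immunostained ganglia, so the precaution is practical, even without proof that it lowers the risk. After checking her lot's actual titer, she delivers 50 nl to each of three right-sided sites, 300 µm apart from rostral to caudal, and holds the pipette still for five minutes after each. The dose is titer (vg/ml) × volume (nl) × 10⁻⁶, or nominally 1.5 × 10⁸ vg.

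Question 3. How does she decide whether to continue?

Answer: At the planned endpoint, she examines both medulla and heart. She treats 10 µm heart sections for 20 minutes with 0.1% Sudan Black in 70% ethanol to suppress autofluorescence. Antibodies against tdTomato and PGP9.5 go on at 1:500 overnight at 4°C, and fluorescent secondaries at 1:1,000 for two to four hours at room temperature. Chat-Cre mice serve as positive controls. There should be no labeled neurons in Cre-negative mice or in the dorsal motor nucleus of the vagus, another source of cardiac axons.

She responds to late decline or neuronal loss by cutting the dose or replacing the lot or promoter. She responds to absent label in healthy mice by reviewing targeting and staining before raising the dose. If health and labeling are both good, she starts the main experiment.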